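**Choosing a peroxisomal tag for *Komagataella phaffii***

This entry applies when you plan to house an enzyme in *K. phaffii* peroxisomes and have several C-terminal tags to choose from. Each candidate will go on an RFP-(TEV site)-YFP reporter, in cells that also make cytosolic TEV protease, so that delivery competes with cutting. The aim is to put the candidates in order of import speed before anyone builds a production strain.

Most people would start with a whole-cell western and choose the tag with the strongest full-length band. In glucose-grown *S. cerevisiae*, however, tags that imaging clearly distinguishes can appear equally cut. The evidence goes no further than an unquantified blot of one reporter, and whether *K. phaffii* behaves alike is unknown, so check as follows.

1. **Include a known fast tag and a known slow tag.** Without them, you cannot tell similar candidates from an insensitive assay. Enhanced and minimal PTS1 signals are sensible starting choices, with their order in this host checked in step 5.
2. **Prepare zero, low, intermediate and high protease strains.** The competition depends on dose. Relative levels near 1, 12 and 140 suit *S. cerevisiae* and offer a starting range.
3. **Locate the RFP by confocal microscopy.** This is the essential measurement. Cutting before import leaves RFP tagless in the cytosol, whereas cutting afterward leaves it in the organelle.
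4. **Rank by peroxisomal RFP brightness divided by cytosolic RFP brightness.** Use the dose that best separates the controls. Avoid percentages imported, which change with the peroxisomal volume assumed.
5. **Confirm without protease.** Express tagged VioE-YFP with cytosolic VioA and VioB, and measure prodeoxyviolacein by HPLC against a matched *pex5Δ* strain. In *S. cerevisiae*, better import lowers this pigment, apparently because VioE's substrate enters peroxisomes poorly. Check that your controls lower it too. Keep VioE expression moderate, because strong expression can erase a slow tag's effect.
6. **Test the western on the controls.** Split cultures with zero, intermediate and high protease between imaging and a quantitative blot. Quench promptly with alkaline treatment and boiling, which makes cutting during extraction unlikely.

If the uncleaved fraction rises with peroxisomal RFP, you may rank by blot. If only the images separate the controls, choose your tag by its RFP ratio.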